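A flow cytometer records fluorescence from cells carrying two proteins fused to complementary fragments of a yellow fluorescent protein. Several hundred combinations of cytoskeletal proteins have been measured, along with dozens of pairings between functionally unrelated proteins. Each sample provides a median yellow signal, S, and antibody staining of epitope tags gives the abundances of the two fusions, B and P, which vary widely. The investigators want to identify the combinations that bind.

Start with two proteins that do not bind. Chance encounters still assemble some fluorophore, and ideal mass action predicts a background of k·BP. This is the justification for using S/(BP).

However, staining and fluorophore assembly need not respond linearly to concentration. Allow instead a background of k·(BP)^β, and let binding multiply it by F:

S = F·k·(BP)^β.

Division leaves F·k·(BP)^(β−1). Whenever β is below one, this quantity falls with abundance, so scarce non-binders can overtake abundant binders.

Isolating F requires k and β. For non-binders F is one, so with α = log k,

log S = α + β·log(BP).

Fit this line to the unrelated pairings alone, making sure they come from the same run and span the candidates' abundances. Then rank candidates by

log F = log S − α − β·log(BP).

The power law is an approximation that needs checking on this instrument. Unrelated pairs withheld from the fit should scatter evenly around zero at every abundance. If β proves close to one, the formula reduces to ordinary division.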